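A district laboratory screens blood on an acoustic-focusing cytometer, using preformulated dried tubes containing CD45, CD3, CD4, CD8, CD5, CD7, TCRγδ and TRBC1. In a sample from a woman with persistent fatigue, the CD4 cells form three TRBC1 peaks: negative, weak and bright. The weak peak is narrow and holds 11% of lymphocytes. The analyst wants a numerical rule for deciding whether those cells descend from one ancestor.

The tube detects only one of two alternative constant regions. Each αβ T-cell uses TRBC1 or TRBC2, and its descendants inherit that choice. A polyclonal population therefore mixes both, whereas a clone shares one.

Fluorescence, however, reflects receptor abundance and staining background as well as isoform. A weak signal could come from TRBC1 cells, TRBC2 cells or a mixture, and spurious weak peaks are common in benign blood. Gating on that peak guarantees uniformity whatever its ancestry. This result is consequently indeterminate.

A valid test needs independent selection and positive identification of each isoform. Exclude γδ cells, gate using the other antigens, and stain both isoforms together, collecting at least 200 gated events.

Let p be the TRBC2 share of isoform-positive cells. Then R = TRBC2 events/TRBC1 events = p/(1 − p). Defining restriction as over 85% of either isoform gives R > 85/15 ≈ 5.7 or R < 15/85 ≈ 0.18.

The 85% boundary is empirical, so check it against local controls. Counting also assumes clear signals: background T-cells must separate, and weak surface expression requires cytoplasmic staining.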